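Read hastily, a missing EEG response says that a cochlear-implant user cannot encode shallow fluctuations in a pulse train. Yet the response to the onset of fluctuation usually vanishes at depths where another response still follows the rhythm. Nobody knows why, so I can borrow only the pattern.

The bacterial case has an explanation. A surface protein can make packed cells cling together without making a suspension settle faster, because settling also requires cells to meet and build sinking clumps. Timing a pellet's dispersal reveals the cohesion. In both cases the property is there while one of its consequences is missing.

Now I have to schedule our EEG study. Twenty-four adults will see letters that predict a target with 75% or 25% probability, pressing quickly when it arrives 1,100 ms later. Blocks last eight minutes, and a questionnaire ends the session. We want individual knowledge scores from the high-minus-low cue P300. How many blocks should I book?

My score also rests on a single consequence, and repetition cannot supply a step that never happens. Knowing is my cohesion, and getting ready to press is probably my clump formation. People who know the rule prepare only sometimes, and the larger P300 can go with those fast trials. Extra blocks might just give a relaxed learner a more precise zero. I also cannot force preparation as one packs a pellet, so I need a diagnosis, especially since other labs' results are mixed.

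I'll size the session for two comparisons. One pairs high- and low-probability trials within each person at response-time tolerances of 5, 10 and 15 ms. The other contrasts the fastest and slowest thirds of high-probability trials. Detected targets after the 25% letter will be scarce, so I'll pilot the yield of pairs, early and late separately, and book from that. Individual scores may still be unreliable. If the effect goes with matching and comes back with speed, I'll report cue use and take knowledge from the questionnaire.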